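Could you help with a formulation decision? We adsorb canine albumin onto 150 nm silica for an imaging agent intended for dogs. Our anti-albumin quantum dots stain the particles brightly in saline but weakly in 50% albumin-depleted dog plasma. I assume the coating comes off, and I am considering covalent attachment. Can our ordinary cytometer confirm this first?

Plasma was present during staining. Even depleted plasma can cut labelling to roughly 5–20% with the coating intact, although few proteins have been examined.

Before reformulating, concentrate the silica until scatter clears the blank, deliberately putting many particles in each event. Hold concentration and settings constant, and compare unwashed titration plateaus in both media. Next, stain plasma-treated, washed particles in saline, where recovery demonstrates retained epitopes. Also transfer stained, washed particles into plasma, where undiminished brightness excludes optical effects. If both pass and residual free albumin is negligible, plasma is obstructing the antibody.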